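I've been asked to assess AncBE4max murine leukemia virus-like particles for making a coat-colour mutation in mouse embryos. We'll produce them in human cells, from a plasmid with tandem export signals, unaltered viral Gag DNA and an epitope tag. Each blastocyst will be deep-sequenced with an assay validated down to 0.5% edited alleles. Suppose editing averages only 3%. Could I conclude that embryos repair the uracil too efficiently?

Sequencing noise is the obvious objection, but 3% would sit comfortably above the assay's limit. I'm less comfortable inferring what happens inside a recipient when the active protein is manufactured on the end of something else. Its abundance then depends on how readily the producer cell reads the entire joined message. From the final readout, too little protein looks just like protein whose work gets undone.

Here the extra piece is Gag, whose viral coding sequence probably restricts output in human cells. I could be crediting embryos with removing uracils that were never made. So no, the result wouldn't establish a repair barrier.

I need to test packaging first, since native Gag can limit even an editor that expresses well alone. I'll order the fusion's Gag with human codons, to suit the producers, and preserve the protein sequence and helper plasmid. That should yield roughly twice the AncBE4max. I'll make both preparations at once and divide editor by p30 capsid, each measured by ELISA. After dose curves at several sites in cultured mouse cells, I'll compare matched doses in embryos.

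Embryo editing may stay modest even with recoding, so I'll look at the difference between versions. If editing climbs with cargo, supply was at least one limit. If only cargo climbs, I'll put uracil repair on the list with guide loading, cargo release and deaminase activity.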